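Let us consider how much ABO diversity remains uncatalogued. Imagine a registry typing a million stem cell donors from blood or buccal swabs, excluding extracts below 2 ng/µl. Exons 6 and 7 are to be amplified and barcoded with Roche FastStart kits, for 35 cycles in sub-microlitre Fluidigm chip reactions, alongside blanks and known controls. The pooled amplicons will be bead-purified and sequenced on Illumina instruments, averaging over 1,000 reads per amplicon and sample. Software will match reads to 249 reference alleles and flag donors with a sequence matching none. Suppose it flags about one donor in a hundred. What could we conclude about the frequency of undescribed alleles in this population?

We could not yet conclude that one donor in a hundred carries an undescribed allele, and the true share could be much lower. At 2 ng/µl we have roughly 600 genome copies per microlitre, so a chamber holding tens of nanolitres may start with only a handful of amplifiable templates. An early polymerase error can then occupy enough reads to resemble an allele, while 35 cycles also encourage chimeras between a donor's two alleles. Deep sequencing simply rereads these products, blanks cannot reveal them, and controls with ample DNA will understate them. We should re-amplify flagged samples independently, using more template, and count only the sequences that reappear.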